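A fly biologist would naturally assume that if neurons stain brightly for Basigin, blank epidermis beside them lacks the protein. Yet I read that the epidermis does stain when antibody goes on before fixation. Masking is possible, though nobody knows the cause. I take from this that a working probe can miss a target that is present.

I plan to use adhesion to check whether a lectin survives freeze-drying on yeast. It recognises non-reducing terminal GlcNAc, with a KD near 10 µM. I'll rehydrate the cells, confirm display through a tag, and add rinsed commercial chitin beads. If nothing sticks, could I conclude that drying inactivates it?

I too would be interpreting a blank without knowing whether the one recognised site was exposed, and hidden sites look like no sites. My lectin stands for the antibody, and the beads for the epidermis. Each chain has one usable end, probably often buried, so I might reject a harmless drying method.

Even fresh, well-displaying cells can fail on untreated beads, apparently for want of several reachable ends. Changing the order of steps won't supply those, so I'll partially digest the beads with mixed endo- and exochitinases. My first guess is 0.1–1 mg/mL at pH 6 for 15–240 minutes, followed by thorough washing. I'll keep untreated beads and non-displaying cells for comparison, and blame drying only if fresh cells coat digested beads while dried cells don't.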